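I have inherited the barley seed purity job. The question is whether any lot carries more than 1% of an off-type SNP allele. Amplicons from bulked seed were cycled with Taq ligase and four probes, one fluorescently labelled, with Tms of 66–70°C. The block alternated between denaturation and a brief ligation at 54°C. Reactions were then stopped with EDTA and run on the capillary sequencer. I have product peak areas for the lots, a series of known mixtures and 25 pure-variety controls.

Rare alleles and cycled ligation make me think about how long the enzyme gets to make false product. In real-time versions with a binding dye, each cycle has a warm hold for reading fluorescence. Ligase seems able to join probes during that hold even above their predicted Tms, and later cycles amplify the mistakes. There I would cut the read to the shortest reliable time.

These products, though, were measured on the sequencer after the reaction was stopped. The cycling programme contains no read hold, so I have none to shorten, and the time spent measuring cannot add product. The ordinary endpoint analysis will do.

I will plot peak area against the known mixture frequencies and fit the range below saturation. The pure controls capture whatever background the ligation step itself produced. Their mean plus three standard deviations gives my detection threshold, and their mean plus ten gives my quantification threshold. After converting both to frequencies and confirming that 1% is measurable, I will read the lots off the curve and report those above it.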